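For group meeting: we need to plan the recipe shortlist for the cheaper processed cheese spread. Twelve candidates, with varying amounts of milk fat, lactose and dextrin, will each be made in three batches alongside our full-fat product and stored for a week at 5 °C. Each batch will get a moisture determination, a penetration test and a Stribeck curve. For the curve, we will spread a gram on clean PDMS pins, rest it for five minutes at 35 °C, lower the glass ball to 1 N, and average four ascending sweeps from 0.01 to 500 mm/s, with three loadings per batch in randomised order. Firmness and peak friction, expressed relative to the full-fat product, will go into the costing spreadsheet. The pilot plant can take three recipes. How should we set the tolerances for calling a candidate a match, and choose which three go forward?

A match has to mean close enough to be useful, because a test for no significant difference would reward our noisiest recipes. We have three independent batches per recipe, so loadings and sweeps must be averaged within batch. Randomisation should handle drift, and five minutes at 35 °C is probably enough to warm a thinly spread gram.

We are less comfortable about averaging four sweeps on one loading. The first meets intact spread, whereas the others meet whatever remains after shearing at up to 500 mm/s. That could expel the bulk, break the emulsion and leave a fat film on the PDMS. A lean recipe might then look like the full-fat product because both have oiled the contact, or look worse because its residue has dried. Clean pins only protect the start, and dividing by the reference cannot cancel an effect that depends on composition. We cannot tell how large this is, but the individual sweeps will show it at no extra cost.

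Lactose poses a different risk. It dissolves only in the water phase, to roughly 13 g per 100 g of water at 5 °C, and crystals can take weeks to appear. A cheap recipe could therefore match on day seven and turn sandy in the shop. Our formulations and moisture results will tell us whether any candidate is exposed, provided we include lactose from the dairy ingredients.

We will call a match when the 90% confidence intervals for both ratios, using pooled batch variation, lie within 0.85 to 1.15, a provisional commercial margin that does not guarantee identical mouthfeel. Before filling in the spreadsheet, we will inspect the sweeps separately and use first-sweep peaks throughout if later sweeps drift differently between recipes. We will also exclude candidates above that lactose limit. The three cheapest remaining matches go to the pilot plant, with any spare places given to the nearest misses, labelled as such.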